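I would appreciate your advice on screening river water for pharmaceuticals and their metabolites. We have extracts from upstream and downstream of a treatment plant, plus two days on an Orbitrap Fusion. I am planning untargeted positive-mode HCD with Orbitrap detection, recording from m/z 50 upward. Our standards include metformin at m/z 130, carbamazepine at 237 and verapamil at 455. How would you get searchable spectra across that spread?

I would give each extract two injections. Make the general one start at m/z 85, and reserve a start of 50 for a second run covering precursors under about 250.

The reason is that the Fusion records HCD fragments well only up to around five times the first mass. The familiar fifteenfold Orbitrap rule is too generous here. From 50, you could get an excellent metformin spectrum while weakening verapamil's m/z 303 fragment and its precursor. From 85, coverage extends to roughly 425, and the second injection restores metformin's ions at 60 and 71.

That ratio is approximate and has not held in every laboratory, so validate the split on your first morning. Measure your three standards at starts of 50, 70, 85 and 100, with one collision energy and identical ion filling. Plot absolute heavy-ion intensity against first mass, and take the lowest value that retains your identifying ions.

After that, optimize collision energy and inspect mirror plots over the range shared with each reference, paying particular attention to verapamil.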